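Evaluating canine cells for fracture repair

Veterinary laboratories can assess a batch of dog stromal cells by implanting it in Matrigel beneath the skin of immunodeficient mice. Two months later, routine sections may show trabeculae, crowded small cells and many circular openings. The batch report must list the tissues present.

Appearance cannot settle that list, since lingering gel and fat emptied by solvents can look alike. Freeze part of each implant for Oil Red O, immunostain for perilipin, and treat known adipose tissue identically. Report fat where perilipin outlines the openings and lipid staining agrees. If only the control stains, the openings are probably gel, although that is an inference. Crowded cells may likewise be inflammatory, so require megakaryocytes, blood-filled sinusoids and precursors of several blood lineages, supported by progenitor flow cytometry, before listing marrow-like tissue.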